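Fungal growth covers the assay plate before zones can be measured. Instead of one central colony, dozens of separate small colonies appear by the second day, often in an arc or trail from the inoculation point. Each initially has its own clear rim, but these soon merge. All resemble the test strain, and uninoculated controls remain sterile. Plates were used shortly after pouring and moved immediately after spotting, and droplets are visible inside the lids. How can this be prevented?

Dry the plates before use, and let the inoculum soak in completely before moving them. The arcs and trails strongly suggest that spores are being carried across wet agar, with each starting its own colony. The sterile controls and uniform appearance argue against contamination, and the clear rims show that the assay itself works.

Pour the agar at about 50 °C to reduce condensation. Once it has set, dry the plates with their lids ajar in a sterile cabinet for 20 to 30 minutes, or leave them closed and inverted at room temperature for a day or two. There should be no visible water on either agar or lid, but stop before the surface wrinkles. Let refrigerated plates warm up before drying them.

Spot just 2 µL of suspension at about a million spores per mL, without pushing the pipette to its second stop, which can spatter. Leave the plates covered and level until the spot disappears, usually 10 to 20 minutes, then incubate them inverted. Handle them gently and measure through the base, since knocking a sporulating colony can seed a second crop.

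If satellites persist, the likely cause is dry spores falling during inoculation, especially if you use a needle or a sporulating plug. These tend to give scattered colonies or follow the path of your hand. Suspend the spores in 0.2% agar with 0.05% Tween 80 and touch a little onto the plate while holding it upside down. Alternatively, use a small plug from a young colony margin that has not yet sporulated.

Before repeating the whole experiment, try three dried plates with your usual suspension and three with the soft agar version. Within two days you will know whether drying is enough. Record colony and halo diameters daily, and repeat the crowded plates rather than scoring them, because merged zones cannot be compared reliably.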